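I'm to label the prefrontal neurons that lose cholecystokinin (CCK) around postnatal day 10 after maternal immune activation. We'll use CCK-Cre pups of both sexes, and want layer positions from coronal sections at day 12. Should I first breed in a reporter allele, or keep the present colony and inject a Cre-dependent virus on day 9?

I'm being asked to find cells through a gene that they are shutting down. Affected cells often vanish from their usual stain, but that needn't put them beyond every label. Zebrafish livers overproducing UHRF1 lose their biotin staining, probably through loss of specialised functions, while a liver transgene still shows them.

For me the lost stain is CCK and the transgene is Cre. If I treat them as interchangeable, I'll underestimate what a virus can reach and perhaps spend months breeding needlessly.

I couldn't have deduced it, but in this model neurons newly lacking CCK transcript and protein can still contain Cre. Perhaps the protein lingers, or undetectable transcription supplies it. So I favour the virus, and specifically herpes simplex, which labels within three days, whereas AAV takes weeks to peak.

First I'll stain day 9 pups for Cre and CCK. About a tenth of Cre-positive cells should lack CCK in controls. A larger share in treated pups, with the same Cre total, will be my signal to inject. If Cre is missing, I'll move the injection earlier.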